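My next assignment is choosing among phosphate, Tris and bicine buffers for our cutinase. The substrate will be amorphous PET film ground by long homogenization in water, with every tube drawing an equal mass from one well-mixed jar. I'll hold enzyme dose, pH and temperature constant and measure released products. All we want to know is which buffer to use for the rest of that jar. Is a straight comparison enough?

Long wet homogenization does convert some mobile amorphous PET to rigid amorphous PET at essentially constant crystallinity. If I were claiming that the powder matched the original film, I would need to compare both fractions by first-heating calorimetry. But all my tubes share one jar, and my conclusion concerns only that jar. Whatever grinding changed is common to every buffer, so the ranking holds without extra scans. I'll run replicates side by side, subtract each buffer's enzyme-free blank, compare release before it levels off, and take the buffer that gives the most.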